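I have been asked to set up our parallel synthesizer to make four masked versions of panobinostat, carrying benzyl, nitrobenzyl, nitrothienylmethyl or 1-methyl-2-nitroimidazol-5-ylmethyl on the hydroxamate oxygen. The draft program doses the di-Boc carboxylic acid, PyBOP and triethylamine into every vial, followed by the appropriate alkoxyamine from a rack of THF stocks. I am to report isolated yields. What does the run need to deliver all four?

The nitroimidazole vial stands out, because that alkoxyamine is unstable in practice. Three good couplings beside it would not mean that I get the fourth. Benzyl and nitrobenzyl can stay in the program, as can nitrothienylmethyl if I supply its reagent fresh.

For the fourth, I will build the hydroxamic acid before attaching the mask. The di-Boc acid gets 1.5 equivalents of carbonyldiimidazole in dry THF for 4 hours at room temperature, then 2.0 of hydroxylamine hydrochloride for 19 hours. After isolation, I need 1.5 equivalents of sodium hydride in dry DMF at −5 °C for 10–20 minutes, then 1.1 of the chloromethyl nitroimidazole and 18 hours at room temperature. That alkylation gives roughly 70–85% on this scaffold. I have no direct comparison with coupling, but it removes the troublesome reagent.

The chloride is a hazardous alkylator, and hydride in DMF can run away, so I will work small, in the hood, without heating. I will make this compound by hand and verify its oxygen-bound methylene by carbon NMR before deprotection.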